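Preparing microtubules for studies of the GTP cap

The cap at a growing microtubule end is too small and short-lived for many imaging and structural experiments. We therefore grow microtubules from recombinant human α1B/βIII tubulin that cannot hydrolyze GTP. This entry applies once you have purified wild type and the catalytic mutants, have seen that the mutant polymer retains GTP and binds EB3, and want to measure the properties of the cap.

A quick measurement on pure αE254Q would overstate growth and nucleation and probably halve the lattice expansion, however conservative the substitution looks.

1. Start with 2 µM αE254Q, 8 µM αE254N and 1 mM GTP, because mixing probably interrupts small distortions that the lattice amplifies.
2. Titrate Q from 5% to 30% at fixed total tubulin, because pure N binds EB3 patchily and excess Q causes curving.
3. Choose the fraction matching wild-type growth speed, since preparations differ.
4. Check nucleation, stiffness and protofilament number against wild type, because a tuned property cannot validate itself.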